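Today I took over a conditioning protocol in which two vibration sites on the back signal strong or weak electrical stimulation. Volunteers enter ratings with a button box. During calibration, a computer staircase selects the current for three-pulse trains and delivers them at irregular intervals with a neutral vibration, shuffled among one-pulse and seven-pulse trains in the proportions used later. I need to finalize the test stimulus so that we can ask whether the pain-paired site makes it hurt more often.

My first question is whether the calibrated level will carry over to testing. It can fail badly when people adjust their own current, probably because a stimulus they control and anticipate hurts less than one imposed among painful trials. That situation calls for a downward correction.

Here the buttons only record ratings. The computer chooses the current and timing, the painful trains are already present, and the calibrated train has the same length as the test train. Nobody loses control or predictability on entering the test phase. I'll use the staircase threshold as it stands, since lowering it would push responses toward never hurting.

1. I'll teach the rating scale, with −50 for no sensation, 0 for pain threshold and +50 for the worst imaginable pain.
2. I'll run the staircase with its neutral vibration and mixed trains, stepping the current down after a three-pulse train is rated above zero and up otherwise. With equal steps, this converges near 50% painful.
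3. I'll discard the early reversals and average the rest to get each person's current.
4. I'll confirm that one pulse is painless and seven pulses hurt at that current, lengthening the strong train if needed.
5. I'll pair one site with the strong train and the other with the weak one, counterbalancing sites across people.
6. I'll mix three-pulse test trains unpredictably among those trials, keeping them identical for both sites. The routine pilot will show whether roughly half are painful overall.
7. Because thresholds drift, I'll repeat the staircase between blocks and record current, mean rating and proportion painful for each block.
8. For each person, I'll subtract the proportion painful with the safe site from the proportion painful with the pain-paired site.

The mean of those differences, with its confidence interval, will be our estimate of conditioning.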